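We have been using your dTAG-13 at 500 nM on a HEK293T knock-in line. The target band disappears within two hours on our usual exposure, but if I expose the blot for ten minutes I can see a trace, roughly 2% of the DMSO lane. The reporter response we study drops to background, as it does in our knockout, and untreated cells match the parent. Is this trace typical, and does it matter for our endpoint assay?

Yes, a trace like that is typical, and it shouldn't matter for your assay. About 98% depletion in two hours is a very good dTAG result. The cells keep making the protein while it is being degraded, so a small amount is always present, and a long exposure will find it.

Your controls answer the functional question. The reporter falls to background, just as it does in the knockout, so whatever remains is too little to support a response you can measure. The match between untreated cells and the parent also shows that the tagged protein works normally in this assay.

I'd keep using 500 nM and go ahead. Raising the dose is unlikely to remove the trace, and at several micromolar degradation can get worse through the hook effect, where the compound occupies the target and cereblon separately instead of bringing them together. There's no reason to reclone or switch degraders.

For the endpoint assay, pretreat for at least the two hours you've validated, keep dTAG-13 in the medium throughout, and match the DMSO across wells. Remember to include the compound in any medium change or stimulus mix, since the protein can recover after washout. For runs lasting several days, replace it with the medium every day or two. If you haven't already done so, include parental cells with dTAG-13 once, as that is the usual control for effects of the compound on the reporter itself.

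When you write it up, treat the 2% as approximate, because the DMSO band is probably saturated at ten minutes, which would make the residual fraction look larger than it is. Describing it as greater than 95% depletion is reasonable. If you want a firmer number for the figure, run the treated sample beside DMSO lysate diluted to 10%, 5%, 2% and 1%, and show the reporter data alongside the knockout.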